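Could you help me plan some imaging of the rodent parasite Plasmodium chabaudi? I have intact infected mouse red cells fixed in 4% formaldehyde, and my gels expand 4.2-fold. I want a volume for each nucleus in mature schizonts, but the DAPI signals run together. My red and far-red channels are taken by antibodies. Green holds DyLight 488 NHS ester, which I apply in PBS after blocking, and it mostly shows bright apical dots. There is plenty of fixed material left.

The most useful change to try is putting 3% bovine serum albumin (BSA) into the dye solution. People omit it because its amines compete for the ester, but plain PBS emphasises dense protein, and your dots are probably rhoptries. In P. falciparum, including BSA makes this dye trace the red cell, parasite and nuclear membranes. A prior block does not have that effect. Support for this is narrow, so you will need to validate it in your species.

1. Anchor, embed, denature and expand as you normally do. Cut two pieces from one gel and move them into PBS.
2. Block both for 30 minutes in 3% BSA, incubate with your primaries and wash.
3. Make two mixtures containing secondaries, DAPI and 10 µg/mL ester. Use 3% BSA/PBS for one piece and PBS alone for the other.
4. Stain for 2.5 hours in darkness at room temperature, with gentle shaking.
5. Wash in PBS with Tween-20 for 10 minutes, three times over, and expand again in water.
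6. Take Airyscan or similar stacks at 0.2–0.3 µm intervals, putting the diluent in each filename.
7. Examine individual planes. Continue only if the BSA piece shows a host outline, parasite borders and a ring around each nucleus. A dimmer image is acceptable if its edges are clearer.
8. Subtract green from DAPI. This suppresses signal at the envelopes, where neighbours blur together. Threshold the difference automatically and build surfaces.
9. Compare those surfaces with the original DAPI, checking for fused, fragmented or hollowed nuclei before you process the batch.
10. Report expanded volumes, or divide by 4.2³, which is about 74.

Describe the results as volumes based on DNA staining. Nobody knows why BSA changes the contrast, so avoid presenting the green signal as a lipid label.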